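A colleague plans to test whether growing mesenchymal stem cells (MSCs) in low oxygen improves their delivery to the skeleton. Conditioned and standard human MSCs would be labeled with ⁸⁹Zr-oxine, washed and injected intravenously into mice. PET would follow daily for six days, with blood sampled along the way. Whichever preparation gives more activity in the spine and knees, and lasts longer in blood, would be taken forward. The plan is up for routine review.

The spine and knees are exactly where zirconium collects once it is out of the cells. Escaped metal also circulates, so both endpoints will be inflated, and a preparation could win simply by losing more label. Washing before injection cannot prevent later escape. The plan needs deferoxamine, which clears nearly all the false bone signal by about three days and reduces total blood signal roughly sixfold. I recommend these revisions.

1. Culture both labeled preparations for six days with and without deferoxamine, measuring viability and activity in cells and medium. Brief exposure does not strip live MSCs, but days of exposure have not been shown to be harmless. If viability or retention falls, try less drug or verify tissue cell numbers by donor-specific qPCR.

2. For each preparation, treat the main group with 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times a day until imaging ends. Retain an unchelated comparison group. Expect little benefit during the first four hours.

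3. Give additional mice free ⁸⁹Zr, with and without deferoxamine, to test clearance. What remains in them is not a background value for the cell groups.

4. At necropsy, separate marrow from bone and count each. Confirm apparent homing with human-specific qPCR, since a dead cell can keep its label while its membrane holds.

5. Run qPCR on blood as well, and calculate percent injected dose per gram as 100 × cells per gram ÷ cells injected. Compare the area under that curve with the area under the radioactivity curve. A high correlation could conceal a severalfold overestimate.

With these changes, the study should proceed. Rank the preparations using the chelated animals, judging bone from day 3 onward, and advance the low-oxygen cells if their advantage also appears in donor DNA.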